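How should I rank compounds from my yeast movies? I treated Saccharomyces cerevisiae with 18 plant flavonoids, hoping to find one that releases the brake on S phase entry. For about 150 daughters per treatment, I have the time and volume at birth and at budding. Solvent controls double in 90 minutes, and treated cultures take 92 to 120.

Most people would rank by volume added before budding, but that rewards compounds that merely slow growth. Equally sized newborns spend about equally long in G1 at doubling times of 86–124 minutes, so your slowest cultures would lose a quarter of their log volume gain with the brake intact.

Rank by minutes instead. Bin daughters by birth volume, subtract the control's median G1 duration from the treated median in each bin, and average. Pursue clearly negative scores. Drugs may act differently from nutrients, so check that untreated cells keep their timing on slower carbon sources, and treat hits as provisional.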